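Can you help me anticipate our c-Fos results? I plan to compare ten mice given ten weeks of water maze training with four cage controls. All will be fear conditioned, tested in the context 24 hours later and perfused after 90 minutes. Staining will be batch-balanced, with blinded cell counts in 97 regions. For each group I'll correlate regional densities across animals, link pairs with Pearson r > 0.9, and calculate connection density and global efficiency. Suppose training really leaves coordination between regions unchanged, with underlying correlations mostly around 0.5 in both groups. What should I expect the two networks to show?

Let's start with one mouse. It returns to the context, recalls the shock, and makes c-Fos over the next hour or so. At 90 minutes we catch the protein near its peak, so the timing is sound. But that mouse gives us only one number per region. The network appears when we correlate across mice, so each control link rests on four points and each trained link on ten.

Now we ask how often a true correlation of 0.5 comes out above 0.9. Four points line up by accident quite easily, roughly 15 to 20% of the time. With ten, it happens about 1% of the time. Our 97 regions give 4,656 pairs, so we expect roughly 800 control links and 50 trained links. Because all pairs share the same animals, those totals can swing widely, and one globally bright control mouse could connect much of the map.

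Could we blame the particular cutoff? At 0.8 we would still get roughly 30% against 8%, so the gap would survive and look reassuringly robust. Any high cutoff favours the noisier group. Using a significance threshold would just introduce unequal power, this time favouring the larger group.

So we should expect the controls to look much more connected, with a density of roughly 0.17 against 0.01. Their global efficiency should also be much higher, perhaps 0.4 to 0.5, while the fragmented trained network will probably fall below 0.1. Training will appear to have pruned the network even though coordination is unchanged. The best fix is to bring the controls up to ten. Failing that, we can compare them with all 210 four-mouse subsets of the trained group, and test the difference by permuting animal labels while keeping the four and ten split, which builds the sample-size bias into the null distribution.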